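Read a rehydration score hastily and you may pick the wrong drink. The score is fluid swallowed minus urine passed, so a concentrated milk drink can look excellent while unabsorbed carbohydrate carries water out in the stool. When we obtain a quantity by difference, every route that we forgot gets added to it.

Now take a problem from materials chemistry.

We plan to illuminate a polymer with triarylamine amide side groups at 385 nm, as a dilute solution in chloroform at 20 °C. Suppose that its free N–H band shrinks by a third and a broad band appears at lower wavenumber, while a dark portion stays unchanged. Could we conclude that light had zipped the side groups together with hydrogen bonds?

Water missing from urine needn't be retained, and absorbance missing from this band needn't be bonded. The forgotten route is photo-oxidation. In small triarylamine amides, a few percent of radical cations changes the spectra of several times as many molecules, probably through mixed-valence association. We should suspect a similar overestimate in the polymer.

Stool can be weighed and deducted, but deducting radicals would miss their affected neighbours. So call the loss an upper bound on new bonding, and check whether it tracks the EPR signal. Oxidised species give red-shifted bands too, near 3200 and 1566 cm⁻¹, whereas stacks absorb near 3290 and 1655 cm⁻¹. Recheck those positions for the polymer, and claim zipping only if the stack bands grow and a prompt structural measurement agrees.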